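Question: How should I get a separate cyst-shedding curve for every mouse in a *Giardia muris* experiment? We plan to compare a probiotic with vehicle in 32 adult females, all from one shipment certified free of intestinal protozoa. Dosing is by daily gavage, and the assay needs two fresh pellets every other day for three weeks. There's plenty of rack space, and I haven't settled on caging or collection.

Best answer: People will warn you about resident protozoa confusing the counts, but your certified stock covers that.

The consequential choice is how you make samples traceable to individuals. With spare racks, it's tempting to give every animal its own cage. Yet that changes the host's life around the clock for the sake of a few minutes' collection, and the infection you meant to observe may change with it.

This happens with *Cryptosporidium parvum* in immunosuppressed mice. Nearly all shed when kept in fours, but only a little over half may do so alone, at much lower counts. The cause is unknown, so I can't say that *Giardia* will follow. If it does, your vehicle controls would leave the probiotic little to reduce, and you might wrongly dismiss it.

Two pellets don't require a private cage. Set up eight cages of four, randomize four cages to each arm, and mark every mouse. Collect directly, or give each animal about ten minutes in its own clean beaker. You'll get individual curves, although cagemates can exchange parasites and aren't independent, so include cage as a random effect and check that four cages per arm give enough power.

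If you would still prefer single cages, first compare untreated infected mice housed alone and in fours, with several group cages. That should show whether isolation costs you shedders or intensity. Unless the solitary mice shed reliably, keep the groups and separate them only to sample.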